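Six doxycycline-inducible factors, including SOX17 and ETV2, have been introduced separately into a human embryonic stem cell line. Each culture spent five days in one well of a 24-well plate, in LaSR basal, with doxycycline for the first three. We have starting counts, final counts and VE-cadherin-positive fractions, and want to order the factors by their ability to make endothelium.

Write each measured fraction as p(f, m, r), where f is the factor, m the base medium and r the replating choice. These data give only p(f, LaSR, undisturbed).

That would preserve the order if conditions affected all factors alike, but we cannot assume so. Sparse replating can move SOX17 from almost nothing to around two-fifths, while plain DMEM/F12 can bring unpassaged ETV2 cultures close to complete conversion. Each existing score is therefore only a lower bound on the quantity wanted:

P(f) = maximum of p(f, m, r) over m and r.

To estimate it, cross LaSR basal, mTeSR and plain DMEM/F12 with undisturbed culture and day 2 replating. Replate with Accutase at about 18,000 cells/cm² on laminin-511 fragment, keeping doxycycline and adding 5 µM Y-27632.

Fractions also rise when negative cells are lost, so calculate:

Yield = (positive fraction × harvested cells) ÷ (fraction of suspension replated × starting cells).

Rank on P and yield together. Repeat in another line, because the replating benefit is thinly documented and its mechanism is unresolved.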